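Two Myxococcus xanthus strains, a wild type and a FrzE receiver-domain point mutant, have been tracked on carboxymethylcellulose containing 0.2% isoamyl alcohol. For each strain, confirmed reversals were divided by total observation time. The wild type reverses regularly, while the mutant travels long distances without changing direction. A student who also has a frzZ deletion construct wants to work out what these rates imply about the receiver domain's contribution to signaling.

Write the measured rate as R = f(S), where S is pathway signal. Stimulation raises S, as does removing a brake. Inferring low S from low R requires f never to fall.

Suppose instead that switching fails at both extremes, as Frz genetics suggests, although the mechanism is unknown. A brake mutant then passes the peak early, exceeding wild type at low doses and dropping below it at high doses. Therefore, titrate both strains from zero through the plateau.

Beyond the peak, lowering S raises R. Therefore, delete the amplifier FrzZ in the mutant. Excess signal predicts restored reversals, and insufficient signal predicts none.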